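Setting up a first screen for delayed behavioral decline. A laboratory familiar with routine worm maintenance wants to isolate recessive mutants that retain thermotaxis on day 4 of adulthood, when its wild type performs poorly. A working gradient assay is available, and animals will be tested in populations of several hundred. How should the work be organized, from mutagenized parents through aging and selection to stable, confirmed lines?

Screen F2 populations in bulk and recover selected animals by mating with young males, since day 4 hermaphrodites have largely exhausted their sperm. A brief FUdR pulse as adulthood begins can increase the offspring from these late matings.

1. Pilot with aged wild type to measure both chance success on the gradient and the fraction recoverable by mating. The gain from FUdR is uncertain, so count offspring with and without the pulse, and keep it if it helps without altering thermotaxis.
2. Mutagenize L4s with 50 mM EMS for four hours. Divide about 2,000 F1s among 20 independent pools and bleach for synchronized F2s.
3. Age about 500 F2s per pool at a constant 20°C. To pulse, give 25 µM FUdR for 24 hours from late L4, then wash onto seeded, drug-free plates, since continued exposure stops eggs hatching. Remove larvae daily by filtering. Avoid starvation, which alters thermotaxis.
4. Assay on day 4 beside young and aged controls. If chance success is high, rerun the best performers after a few hours on food.
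5. Place each selected animal with five young males on a small lawn.
6. Self the heterozygous offspring, single 12 to 16 of their progeny, and test the resulting populations on day 4. About a quarter should be homozygous.
7. Keep lines passing three independent assays, one per pool. Freeze them, backcross three or four times, and check developmental timing, since slow growers may simply be younger.

If recovery is poor or false positives overwhelm retesting, establish clonal F2 lines first and assay their aged descendants while maintaining siblings. This takes more plates but gives each genotype a population score.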